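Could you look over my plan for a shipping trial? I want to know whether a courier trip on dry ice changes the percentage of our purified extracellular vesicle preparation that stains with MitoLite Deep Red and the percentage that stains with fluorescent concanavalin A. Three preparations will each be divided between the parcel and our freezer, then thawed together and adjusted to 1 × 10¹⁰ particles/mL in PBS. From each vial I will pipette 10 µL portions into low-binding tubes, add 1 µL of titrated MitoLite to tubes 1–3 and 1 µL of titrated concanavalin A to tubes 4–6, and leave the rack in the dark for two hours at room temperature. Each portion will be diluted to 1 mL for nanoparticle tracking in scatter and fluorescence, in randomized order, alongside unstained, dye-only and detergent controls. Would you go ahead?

The comparison is well protected by splitting each preparation, since both halves are frozen once, thawed together and stained alike. Your dilution also works out, giving about 1 × 10⁸ particles/mL, a reasonable concentration for tracking, while cutting free dye roughly ninetyfold.

Concanavalin A is multivalent and could cross-link vesicles, but you have titrated it, and appreciable clumping would show in your scatter data as larger, fewer particles than in the unstained portions. MitoLite could form fluorescent particles of its own or label non-vesicular material, which the dye-only and detergent controls address. Evaporation from 11 µL should be slight over two hours in closed tubes. Bleaching and dim vesicles may lower the positive percentages, but should affect both arms similarly, and randomizing the order keeps dye loss or instrument drift from consistently favouring one.

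Carbon dioxide from the dry ice could enter the vials and acidify them on thawing. That would be a real consequence of shipping, however, and so belongs in the result. Adjusting the concentration removes information about overall particle loss from the final readings, but your question concerns the fraction that stains, which remains measurable. For the same reason, you need not establish that MitoLite reports functioning mitochondria.

Yes, I would go ahead as written. The triplicate tubes will give you one shipped-minus-freezer difference per stain for each preparation, and I am fairly confident that three such pairs will reveal a large, consistent effect, although a shift of a few percentage points could remain unresolved.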